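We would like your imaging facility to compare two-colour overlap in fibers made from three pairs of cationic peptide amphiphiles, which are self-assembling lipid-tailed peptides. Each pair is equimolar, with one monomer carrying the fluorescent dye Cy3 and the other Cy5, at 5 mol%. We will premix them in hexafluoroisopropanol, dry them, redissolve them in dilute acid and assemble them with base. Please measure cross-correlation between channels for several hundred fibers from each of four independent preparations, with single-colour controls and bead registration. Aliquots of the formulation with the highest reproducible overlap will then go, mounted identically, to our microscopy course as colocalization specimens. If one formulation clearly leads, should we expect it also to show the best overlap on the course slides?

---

Your forecast depends on whether anything that separates the formulations at the facility could change on the way to the course. Hexafluoroisopropanol may leave a few aggregates intact, and these could seed single-colour stretches when you add base. Seeding can turn a small residue into a large effect, but that effect would appear in the fibers being measured. If it varied erratically, your four independent preparations should expose it, and if it were consistent, the course aliquots would share it.

The dyes are not wholly independent reporters either. At 5 mol% in a tightly packed fiber, neighbouring dyes sit within a few nanometres, close enough for Cy3 to pass energy to Cy5. Well-mixed fibers may therefore look dimmer in Cy3. However, normalised cross-correlation is insensitive to uniform dimming until noise intrudes, and any such penalty will already be in the scores. Your single-colour controls cover bleed-through, and the beads cover channel offsets. The labels might also influence mixing, but the students will see the same labelled material, and they need visible overlap without any claim about unlabelled molecules.

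Assembled fibers can also exchange monomers, so their composition is not perfectly frozen. To reverse the ranking, though, the leader would have to separate into domains hundreds of nanometres long, or a rival would have to close a clear gap. Premixing has already given each pair ample opportunity to blend, and identical mounting preserves the pH and salt conditions governing assembly. Nothing you describe would drive such a change.

Finally, picking the best of three slightly flatters the winner, because some of its score may be luck. That matters in a near tie, but a clear lead repeated across four preparations, with hundreds of fibers steadying each estimate, leaves little room for chance.

So yes, you should expect the clear leader to show the best overlap on the course slides too. I am fairly confident of that ranking, and you can go ahead as planned.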